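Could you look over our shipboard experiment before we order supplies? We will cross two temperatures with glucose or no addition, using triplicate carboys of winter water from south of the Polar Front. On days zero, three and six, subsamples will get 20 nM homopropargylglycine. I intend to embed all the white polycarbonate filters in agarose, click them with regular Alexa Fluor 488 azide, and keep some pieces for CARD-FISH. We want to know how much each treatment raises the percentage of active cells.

What catches my eye is regular azide on Southern Ocean winter water, where many cells will be weakly labelled. In these communities it picks up about half as many active cells as picolyl azide with copper protectant. Treating every carboy alike won't guarantee that the error cancels, because a treatment that merely brightens already active cells could seem to wake dormant ones.

I would proceed as follows.

1. Order the picolyl kit and use all of it, protectant included. Twice the copper or twice your present azide gives no clear benefit.

2. At each sampling, include controls killed before the label is added. Fix and filter them with the live subsamples.

3. Leave the filters unembedded. Agarose before the click doubles background on white polycarbonate with aged seawater.

4. Place wedges in 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and the 2:1 CuSO4/protectant mix (2 mM copper). Allow 30 minutes at room temperature in darkness, then wash.

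5. Dry the counting wedges cell-side down on slides coated with 3% gelatine and peel off the membranes. Expect background to drop about threefold. Count DAPI-stained cells before and after to check recovery, and inspect the peeled filters, as fragments may inflate the counts.

6. For CARD-FISH, embed separate wedges after clicking. Try 0.1% agarose first on a spare clicked wedge and see whether the signal survives embedding and hybridisation. If it does, process the rest that way. If it doesn't, adjust the conditions on more spares before committing samples.

7. Photograph every treatment and day at the same exposure, such as two seconds, with at least 800 cells per replicate. Choose a threshold leaving under 2% of killed cells positive.

Then calculate the temperature and glucose effects from the gelatine-slide fractions, with the carboy as your replicate.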